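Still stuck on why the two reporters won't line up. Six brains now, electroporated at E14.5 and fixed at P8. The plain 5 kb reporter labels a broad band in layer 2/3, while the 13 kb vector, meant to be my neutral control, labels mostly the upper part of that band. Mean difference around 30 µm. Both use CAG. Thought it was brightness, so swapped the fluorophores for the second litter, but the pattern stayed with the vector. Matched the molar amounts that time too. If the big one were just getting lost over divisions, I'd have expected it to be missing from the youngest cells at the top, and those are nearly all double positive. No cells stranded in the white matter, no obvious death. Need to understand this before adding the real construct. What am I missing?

You're probably looking at a failure of the large vector to reach the oldest cells. During the pulses, tissue seems to act like a gel. The 5 kb DNA travels farther and reaches older cells already leaving the ventricle, which settle deepest. The 13 kb DNA mostly enters cells at the ventricular surface, whose later-born daughters migrate to the top carrying both. Matching molar amounts doesn't change that difference in mobility. The mechanism is inferred, but your controls already argue against fluorophore and dose, and the double-positive top argues against dilution.

Three checks would separate this from slow or weak expression, or an effect on migration:

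- Immunostain existing sections for the large vector's reporter. If the deep cells turn positive, the vector is present but expresses poorly there.
- Give EdU about a day after surgery. Cells with only the small reporter should be mostly negative, with labeling concentrated in double positives.
- Electroporate the small reporter alone in littermates. An unchanged band argues against the large vector moving cells.

For the real experiment, match control and construct in backbone and size, using noncoding stuffer, and compare cells expressing each in separate embryos. Check on an uncut gel that the preps are similarly supercoiled, since relaxed DNA may also lag. Padding the small reporter to 13 kb should then restore overlap. If it doesn't, suspect something in the vector's sequence.

If you need the deeper cells, electroporate about half a day earlier. Avoid using cells with only the small reporter as internal controls.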